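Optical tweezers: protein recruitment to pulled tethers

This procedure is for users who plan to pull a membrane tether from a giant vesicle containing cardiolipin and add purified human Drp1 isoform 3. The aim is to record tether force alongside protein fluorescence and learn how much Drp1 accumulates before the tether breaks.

1. Avoid Alexa 488 maleimide on native cysteines, because it virtually eliminates Drp1's GTPase response to cardiolipin liposomes.
2. Begin with C-terminal mEGFP, keeping N-terminal mEGFP or BODIPY-FL iodoacetamide in reserve. GFP weakens Drp1 at either end.
3. Test the probe undiluted, beside wild type, for tube binding and for phosphate release with and without cardiolipin liposomes. Labs get differing results, and unlabeled Drp1 could conceal defects.
4. If it binds and is stimulated, mix it 1:1 with unlabeled Drp1. That ratio works for the C-terminal fusion on membrane tubes, so start your tether experiments there.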